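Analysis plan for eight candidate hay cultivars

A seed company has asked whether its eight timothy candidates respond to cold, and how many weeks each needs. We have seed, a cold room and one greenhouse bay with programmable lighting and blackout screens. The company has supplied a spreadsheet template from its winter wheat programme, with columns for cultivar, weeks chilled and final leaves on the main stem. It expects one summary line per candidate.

The customary analysis plots final leaf number against chilling time and reads a level line as no response, but this misclassifies much timothy. Cold may be necessary for heading, or advance it by a month, while leaf number hardly shifts. We will therefore extend the template and base the summary on flowering.

First, vegetative plants of every candidate and of known northern and southern standards will spend 0, 2, 10, 12 or 15 weeks at 4–6 °C under short days. Starts will be offset to give one transfer date.

Second, the bay will run at 15–20 °C with 16 h of light. This setting is critical. At 12 h even chilled plants may stay vegetative, whereas 20 h can bring northern types into flower without cold and conceal their requirement.

Third, we will date each plant's first head over about 100 days and tabulate, by treatment, how many did and did not head.

Fourth, tillers will be divided into vegetative, elongating and generative groups, with dissection resolving doubts. A jointed stem with a vegetative tip belongs in the elongating group. The generative share will be calculated separately for main and side tillers.

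Fifth, a candidate will be called unresponsive when chilling improves neither the speed nor the completeness of heading, facultative when it improves either, and cold-requiring when unchilled plants alone fail to head. If no treatment heads, we will withhold a class and try longer days.

Sixth, the weeks needed will be read from the point where heading date and both generative shares reach a plateau. Using main stems alone would risk recommending too little cold.

Each summary line will give the class, the photoperiod and the weeks needed. Support for these settings is modest, so results will become final only once the standards behave as expected and a second run agrees.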